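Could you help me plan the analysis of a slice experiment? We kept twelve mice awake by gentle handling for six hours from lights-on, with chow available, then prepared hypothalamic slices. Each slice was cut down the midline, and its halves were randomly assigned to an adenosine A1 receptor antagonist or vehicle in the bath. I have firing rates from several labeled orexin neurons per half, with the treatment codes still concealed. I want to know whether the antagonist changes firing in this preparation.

An ordinary paired analysis will answer this.

Energy balance becomes a concern when deprived mice are compared with sleeping mice and the difference is credited to lost sleep. Animals kept awake may lose about 5% of their weight or eat considerably more, so those groups can differ in nutrition too. Your drug and vehicle halves come from the same animal. Whatever that mouse ate or lost applies equally to both, and you need no fasted or pair-fed group.

1. Set your quality criteria before revealing the codes. Apply the same requirements for recording stability to every cell, and use the same measurement window.
2. Average the firing rates within each condition for each mouse. Your sample size is twelve, because cells from one animal are not independent replicates.
3. Reveal the codes and check that time since slicing, bath temperature, and bath glucose were comparable between conditions.
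4. Subtract the vehicle mean from the antagonist mean for each mouse. Plot all twelve differences and look for strong skew or outliers.
5. If the differences are reasonably well behaved, run a paired t-test. Calculate t = mean difference / (SD of differences / √12), with 11 degrees of freedom.
6. Report the mean change in spikes per second and its 95% confidence interval, which is the mean ± 2.20 standard errors. Give the numbers of cells and mice.
7. State the conclusion as the antagonist's effect in slices from mice that underwent this procedure.

If you later ask whether lost sleep changes the drug response, you will need rested animals. At that point, check intake and time-matched weight in your own colony, since findings on both are mixed across laboratories. For the present question, proceed with the recordings you have.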